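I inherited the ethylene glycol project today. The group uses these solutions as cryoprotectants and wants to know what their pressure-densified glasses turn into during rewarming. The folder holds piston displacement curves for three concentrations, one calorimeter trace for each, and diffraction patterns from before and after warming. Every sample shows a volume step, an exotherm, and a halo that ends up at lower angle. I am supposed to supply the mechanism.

The natural first move is to match these features to pure water and declare polyamorphism. But a glycol-dominated glass could give me all three just by softening and letting go of its compression. I need to count glass transitions.

I will add water and a concentrated reference, then pressure-anneal everything so that I do not overlook the dense state's transition. Each sample gets heated just beyond the exotherm, short of crystallization, annealed near 128 K for 30 minutes, cooled, and rescanned.

What would convince me? A separate, lower transition in scan one would point to two distinct glasses. The same large step in both scans, resembling the concentrated reference, would point to relaxation. A large step in scan two alone settles nothing, since polyamorphic samples can have one too.

I also want diffraction every 2 K to distinguish coexisting halos from drift. Overlap could fool me, so both instruments must agree.

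The literature is inconsistent, and I cannot borrow LiCl's concentration limit. I will check where our lower transition vanishes and keep the mechanism provisional until then.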